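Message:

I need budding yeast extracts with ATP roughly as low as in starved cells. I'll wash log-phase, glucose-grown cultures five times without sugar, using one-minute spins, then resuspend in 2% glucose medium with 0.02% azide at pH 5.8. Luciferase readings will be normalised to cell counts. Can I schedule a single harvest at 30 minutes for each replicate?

Reply: Losing cells in the spins is the obvious concern, but your counts correct for that.

A deprivation step before treatment also catches my eye, because its influence can linger. Fat from fasted rats, for instance, fails to show its usual response to angiotensin II in culture, probably for lack of a signalling protein. Likewise, washed yeast show about half the particle slowing of directly dosed yeast, probably because azide acidifies them less.

That causes trouble when you expect one route to deliver the other's result. Your target, however, is exactly what the washed route provides: at your dose and timing, ATP falls to about 30% of normal, much as in starvation. Keep the washes and book the single 30-minute harvest.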